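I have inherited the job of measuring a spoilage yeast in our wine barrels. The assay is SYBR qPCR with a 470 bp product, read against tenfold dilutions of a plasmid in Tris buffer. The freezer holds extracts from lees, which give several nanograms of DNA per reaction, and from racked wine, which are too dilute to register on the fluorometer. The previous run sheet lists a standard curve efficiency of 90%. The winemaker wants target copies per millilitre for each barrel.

Reading everything off that curve assumes that all wells amplify alike. With a long product, wells nearly empty of DNA can amplify much worse than DNA-rich ones. My plasmid would then come up late and make the lees look too heavily colonized. The 90% cannot reassure me, since it describes the spacing between dilutions and does not compare standards with samples.

My main job is therefore to add non-target DNA to the whole master mix. Putting it only in the standard diluent would leave the racked wine mismatched, and I cannot assume BSA would do the same thing.

First I will linearize the standard, since circular plasmid can add its own bias, and check that pUC19 has no sites for my primers. Each 20 µL reaction, including blanks, will contain 10 µL of 2x mix, primers at their optimized 0.2–0.4 µM each, 1 µL of 1 ng/µL pUC19, template and water. That makes 0.05 ng/µL carrier.

Next I will try 0, 0.025, 0.05 and 0.1 ng/µL with high and low standards and both kinds of extract. I will stop there, because more carrier can produce apparent efficiencies above 100%, probably by distorting the baseline.

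I will export the readings without baseline subtraction, normalized to ROX if used. LinRegPCR can estimate each well's baseline and fit log10 fluorescence against cycle across four to six exponential cycles. Efficiency is 100 × (10^slope − 1) percent. I want the lowest dose that brings standards and samples together, somewhere between 70% and 110%.

Then I will recalculate copies at thresholds spanning a tenfold range, since drift suggests a remaining mismatch. Blanks must stay negative and melt peaks must stay put. I will also measure known yeast genomic DNA at high and low concentrations, and test inhibition separately.

Support for this fix is narrow and it depends on the mix, so I need that pilot before reporting anything.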